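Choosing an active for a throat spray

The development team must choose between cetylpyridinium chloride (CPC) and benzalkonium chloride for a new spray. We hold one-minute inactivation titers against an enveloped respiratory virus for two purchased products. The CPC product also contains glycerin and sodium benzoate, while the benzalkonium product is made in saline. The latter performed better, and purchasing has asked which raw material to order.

1. Hold the order, because these data rank formulations. Benzoate can suppress CPC enough to leave orders of magnitude more virus, so the ranking of the actives could reverse.
2. Screen both recipes for aromatic or hydrophobic anions. Compare amounts as mM = 10,000 × percent (w/v) / molecular weight, since percentages obscure molar excess.
3. Test each active alone, each with its suspects added singly, both products and ideally their vehicles. Match each product's active concentration, and keep pH, soil and timing constant. This comparison decides the purchase.
4. Stop exposure with spin columns, then check recovery and cytotoxicity, which set the measurable range.
5. Calculate log10(control titer / treated titer) using identically handled controls. Losses beyond replicate scatter identify excipients to avoid. Shorten exposure if treatments tie at the detection limit.
6. Check that rebuilt mixtures match the products, since a mismatch suggests other interactions or a different active content.

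Evidence on benzoate is limited to small in vitro experiments, so choose from your new measurements and retest the final spray.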